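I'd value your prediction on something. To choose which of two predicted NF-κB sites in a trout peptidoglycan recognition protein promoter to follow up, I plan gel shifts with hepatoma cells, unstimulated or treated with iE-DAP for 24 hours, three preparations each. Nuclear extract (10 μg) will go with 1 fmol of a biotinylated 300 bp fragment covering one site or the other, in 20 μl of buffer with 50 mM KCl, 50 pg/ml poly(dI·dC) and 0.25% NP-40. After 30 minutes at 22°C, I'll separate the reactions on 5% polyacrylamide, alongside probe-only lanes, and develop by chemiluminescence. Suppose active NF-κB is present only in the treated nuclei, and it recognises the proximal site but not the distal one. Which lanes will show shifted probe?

I'll follow the probe, since the image only tells me where its biotin ends up. One femtomole of a 300 bp fragment is roughly 0.2 ng of DNA. It meets 10 µg of nuclear protein, which includes plenty of proteins that bind DNA or its ends regardless of sequence. Even if these made up just 1% of the extract, at about 50 kDa each I would have roughly 2 pmol, or 2,000 molecules per probe. A fragment this long has room for many of them.

Poly(dI·dC) is meant to soak those proteins up, so I check how much is there. At 50 pg/ml, 20 µl contains 1 pg. A usual reaction contains about 1 µg, a million times more. Here the competitor is outweighed about 200-fold even by the probe, so it protects essentially nothing. Neither 50 mM KCl nor the NP-40 will prevent nonspecific binding.

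During the 30 minutes, then, I expect both fragments to become coated with protein, whether or not the cells were treated. NF-κB may occupy the proximal site in treated extract, but that probe will carry other proteins too. On the gel, these large, mixed complexes will smear near the top or stay in the wells, where poor transfer could make some lanes look faint.

So I predict shifted or well-retained probe in every lane containing extract, proximal and distal, unstimulated and treated, across all three preparations, with little free probe left. Only the probe-only lanes will run cleanly unshifted, and the gel won't tell you which site to pursue. I would check whether the intended concentration was 50 ng/µl, then titrate around 0.5 to 2 µg of poly(dI·dC) per reaction, added before the probe. Probes of about 25 to 30 bp, with unlabelled wild-type and site-mutant competitors, should then reveal a specific shift only with the proximal site and treated extract.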